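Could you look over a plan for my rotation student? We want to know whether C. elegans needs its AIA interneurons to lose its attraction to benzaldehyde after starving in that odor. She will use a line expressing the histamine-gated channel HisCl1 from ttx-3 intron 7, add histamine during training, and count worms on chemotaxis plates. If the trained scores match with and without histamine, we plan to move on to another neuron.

Give her two more jobs before she moves on. In aversive butanone learning, this driver leaves learning intact on histamine even though AIA contributes. A broader gcy-28d::HisCl1 line nearly eliminates that learning, and knocking the channel down in AIA brings it back. The broad line's advantage isn't established for benzaldehyde, so she should make the comparison herself.

First, have her count reversals in the ttx-3 line with and without histamine. Inactivating AIA makes worms reverse more, so a rise suggests a working channel, although silencing could still be partial. If the rate hardly moves, try stronger expression.

Second, train gcy-28d::HisCl1 animals alongside her line, and record which cells express the transgene. Include groups without odor and groups without histamine, then wash everyone and test on histamine-free plates. Each strain must learn normally without the drug and still approach benzaldehyde after the drug alone.

If both lines respond to histamine yet learn, give other neurons priority. If only the broad line fails to learn, keep it, knock down its HisCl1 in AIA, and count restored learning as evidence that AIA contributes.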